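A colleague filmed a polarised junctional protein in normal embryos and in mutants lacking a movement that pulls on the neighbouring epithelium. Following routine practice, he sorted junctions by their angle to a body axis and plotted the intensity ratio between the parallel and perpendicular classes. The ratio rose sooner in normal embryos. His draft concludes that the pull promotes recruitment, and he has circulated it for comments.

The conclusion does not yet follow. Pulling reorients junctions, and bringing enriched ones into line with the chosen axis would produce the same early rise with no additional protein. The effect can be large, as being 30° off axis removes half of a projected signal.

The existing movies can separate these explanations. After matching developmental time, he should fit every cell's junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, where θ is junction angle. The crucial step is to obtain A = √(a² + b²) for each cell first, because averaging the coefficients would bring alignment back in. He should then compare A and dA/dt, with one time course per embryo, and examine the direction of enrichment, ½·atan2(b, a), on its own.

Similar amplitudes with tighter alignment in normal embryos would indicate reorientation. Faster amplitude growth, above the floor found by shuffling intensities within cells, would support his claim. The literature is divided, so he should test both possibilities and give confidence intervals showing how large an effect remains possible.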